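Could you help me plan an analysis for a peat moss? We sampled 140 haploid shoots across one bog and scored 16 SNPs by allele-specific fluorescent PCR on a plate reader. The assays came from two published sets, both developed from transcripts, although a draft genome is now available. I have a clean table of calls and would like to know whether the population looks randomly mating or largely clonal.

Align each assay's flanking sequence to the draft genome, and keep only one SNP from each overlapping or closely adjacent group. Separately developed assays can target the same gene, or even the same site, under different names. Choose by call reliability, then completeness, then diversity.

This matters because the usual statistic, the standardized index of association (r̄d), is tested by shuffling every column independently. Neighboring SNPs stay together even in a freely mating moss, so they can make it look clonal. With L equally variable markers, m fully redundant pairs contribute about m/[L(L−1)/2]. If your sixteen included four such pairs, that would be roughly 0.03. Removing repeated genotypes leaves this bias in place.

Then proceed as follows:

1. Assign genotypes afresh from the retained SNPs. Check that the genotype accumulation curve plateaus, since two-allele markers have limited resolving power.
2. Clone-correct, and run `ia` in poppr with 999 permutations. Report the uncorrected analysis as secondary.
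3. Repeat with different representatives of each group, expecting the same conclusion.

If association remains, test within lineages where numbers allow. Recent admixture or undetected linkage between contigs could also explain it.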